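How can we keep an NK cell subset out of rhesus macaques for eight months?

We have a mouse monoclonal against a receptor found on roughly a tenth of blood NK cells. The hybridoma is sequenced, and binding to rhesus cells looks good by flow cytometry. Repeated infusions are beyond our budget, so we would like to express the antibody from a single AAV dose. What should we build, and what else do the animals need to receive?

Best answer: Build a plain mouse-rhesus chimera and pilot it without immunosuppression.

You may be told that anti-drug antibodies (ADA) will clear it within weeks, as often happens to vectored HIV antibodies. Those carry unusually heavy somatic mutation, which correlates with ADA, so they can greatly overstate your risk. Mouse variable domains can support depletion for many months. Grafting them onto rhesus frameworks risks affinity, and immunosuppressants disturb the cells you are studying.

1. Leave both variable domains unchanged. If you have other good binders, favor the one nearest its own germline.
2. Join them to rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag.
3. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between the chains, and three miR-142 target sites in the 3′ UTR to reduce expression in antigen-presenting cells.
4. Compare native and codon-optimized versions of each chain, take the best-expressing pair, and recheck binding.
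5. Choose AAV9-seronegative animals whose receptor allotypes all bind the antibody.
6. Divide 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites.

Follow serum antibody, ADA, and cell counts together. If it works, blood targets should be nearly gone in a couple of weeks, with tissue depletion less complete. A small ADA rise near peak expression is no reason to quit. Consider grafting or drugs if ADA climbs while antibody collapses and targets return.

Stain for the tag, since surviving cells with masked receptors should be tag-positive. Also count receptor-bearing CD8 T cells, which may be lost too.

Experience with this design is narrow, and concurrent SIV infection may have helped its durability. Use your pilot to confirm persistence in uninfected animals before you commit the rest.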